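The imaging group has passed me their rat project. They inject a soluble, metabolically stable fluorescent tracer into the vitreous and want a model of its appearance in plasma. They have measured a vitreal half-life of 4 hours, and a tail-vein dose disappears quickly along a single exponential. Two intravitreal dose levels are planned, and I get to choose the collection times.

My first instinct is to join their two curves together, but neither measures the journey between vitreous and circulation. If that takes nearly as long as vitreal elimination, plasma will crest later and lower than the joined curves suggest. Early collections alone could miss it entirely.

First, I'll write a model with room for that journey. With A in the vitreous, B in transit and C in the central compartment, I have dA/dt = −k1·A, dB/dt = k1·A − k2·B and dC/dt = k2·B − k5·C. The single intravenous exponential lets me skip a peripheral compartment. A begins as all the tracer injected into either eye, B and C begin empty, and concentration is C divided by central volume V.

Second, I'll pin down what is already measured. That means k1 = 0.173 per hour, with k5 and V from the tail-vein data. Proportional weighting will keep faint readings relevant to the rates.

Third, I'll run a direct version, where k1·A enters C, and delayed versions with k2 at 0.058, 0.173 and 0.52 per hour. The delayed peak should fall near ln(k2/k1)/(k2 − k1) + 1/k5. At matching rates, that becomes roughly 6 hours plus 1/k5.

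Fourth comes the choice I can't repair afterward. I'll collect at 0.25, 0.5, 1, 2, 4, 6, 8, 10, 12, 18 and 24 hours, staggering rats to limit blood loss. A maximum in the first tube could mean an even earlier peak.

Fifth, provided exposure scales with dose, I'll estimate one k2 from both groups. I'll free V only if it was poorly determined, and verify it against its original confidence interval.

Finally, I'll overlay both models on the whole time course, since their total areas are identical. Transit has limited, conflicting support and may not apply to this tracer. If k2 comes out far above k1, I'll keep the simpler model. Otherwise, I'll report the delay without assigning B to any tissue.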